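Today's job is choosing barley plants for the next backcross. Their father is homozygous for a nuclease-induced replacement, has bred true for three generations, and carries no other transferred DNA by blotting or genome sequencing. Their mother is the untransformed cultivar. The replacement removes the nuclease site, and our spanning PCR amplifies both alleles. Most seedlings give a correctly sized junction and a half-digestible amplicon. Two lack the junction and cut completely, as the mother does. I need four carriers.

Most people would take four half-cut plants with the correct junction, so let me check whether anything argues against that.

The pattern is unreliable in primary transformants. There, donor copies can recombine and integrate elsewhere, giving a junction without replacement, while changes in only some cells give partial digestion and may miss the germline. In that generation I would favor fully resistant plants with any junction, since they probably experienced strong, early cutting.

These seedlings, however, came from a cross. Their father's replacement is already known to be heritable, and he has no stray donor or nuclease gene to pass on. Each true hybrid received one replaced allele and one original allele at fertilization, so its leaves and germline should agree. Half digestion with a correct junction means just what it appears to mean, and I have no reason to look for complete resistance.

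I will take four healthy half-cut plants for the backcross. The two that cut completely probably came from accidental selfing of the mother, and I will discard them.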